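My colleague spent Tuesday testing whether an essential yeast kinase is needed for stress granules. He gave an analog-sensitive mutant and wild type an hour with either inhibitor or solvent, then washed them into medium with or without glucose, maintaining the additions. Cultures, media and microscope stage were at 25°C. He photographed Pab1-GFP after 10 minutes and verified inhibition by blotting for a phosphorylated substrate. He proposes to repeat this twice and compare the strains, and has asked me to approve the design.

The design is sound, and he should repeat it as planned.

The hour of pretreatment deserves a moment's attention because of what happens with temperature-sensitive mutants. Spending that long at 37°C can leave even normal yeast poor at forming granules when glucose is taken away, which makes a brief or cooler shift preferable. His hour, however, was spent at 25°C, with a chemical switching off the kinase. The cells were never heated, so that concern gives him no reason to shorten the incubation or add a temperature series.

His controls cover the treatment he actually used. Solvent samples show each strain's normal response, inhibitor-treated wild type reveals off-target effects, and the blot establishes that the kinase was inhibited.

He should count at least 100 cells per sample with the labels hidden, then subtract the fed percentage with foci from the starved percentage. If the inhibitor consistently lowers this difference more in the mutant than in wild type, he can conclude that the kinase's activity contributes to granule formation.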